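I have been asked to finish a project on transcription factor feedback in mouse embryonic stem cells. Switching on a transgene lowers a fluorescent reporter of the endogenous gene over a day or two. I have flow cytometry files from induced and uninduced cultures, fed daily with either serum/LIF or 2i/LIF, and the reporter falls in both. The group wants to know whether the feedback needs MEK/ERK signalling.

Data like these arise from cells responding across whole feeding intervals, so I need to know what ERK does between feeds. In 2i, phosphorylated ERK (pERK) initially vanishes, but CHIR99021 brings it back from about 8 hours despite 1 µM PD0325901, even in uninduced cells. The reporter may have fallen while ERK was active.

My deciding condition will be 1 µM PD alone in serum/LIF. That keeps pERK down and abolishes Nanog autorepression, which survives 2i. Alongside it I will run serum/LIF with no inhibitor, 3 µM CHIR, and both drugs, adapting for two passages.

Labs differ on this rebound, so I will blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, and onward to the endpoint, with PD and 2i sharing a membrane.

Each medium needs confirmed induction and its own uninduced control. Repression is 1 − (induced/uninduced), using background-subtracted medians from at least three biological replicates. Losing it in PD alone points to dependence. I can claim independence only if it survives suppression verified throughout.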